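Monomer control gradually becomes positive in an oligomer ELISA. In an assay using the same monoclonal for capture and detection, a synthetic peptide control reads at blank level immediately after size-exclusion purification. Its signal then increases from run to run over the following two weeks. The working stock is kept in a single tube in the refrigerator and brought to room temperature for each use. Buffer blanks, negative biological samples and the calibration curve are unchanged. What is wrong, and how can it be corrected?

The monomer stock is almost certainly forming oligomers during storage, and the assay is correctly detecting them. Aggregation-prone peptides assemble even at 4 °C, and repeated warming and handling encourage this. The stable blanks, negatives and calibration curve argue against assay drift.

To confirm, test the old stock beside freshly purified monomer at the same concentration. Only the old stock should be positive. Repeat size exclusion may show earlier-eluting material or a smaller monomer peak, although the ELISA can detect oligomers too scarce to appear on the trace.

The correction is to change how the control is stored:

1. Retire the old tube, since spinning will not remove small soluble oligomers.
2. Purify fresh peptide in cold buffer and collect the centre of the monomer peak, avoiding the leading edge.
3. Immediately make single-use aliquots in low-binding tubes at the lowest practical concentration, snap-freeze them and store at −80 °C.
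4. Thaw one per run, keep it on ice, dilute just before plating without vortexing, and discard the remainder.
5. Compare a thawed aliquot with fresh material and set an acceptance limit near the blank. Check recovery with a total peptide assay too, because peptide lost to the tube also reads negative.

If freezing itself produces signal, purify monomer on the day of use, or use a non-aggregating fragment containing a single copy of the epitope.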